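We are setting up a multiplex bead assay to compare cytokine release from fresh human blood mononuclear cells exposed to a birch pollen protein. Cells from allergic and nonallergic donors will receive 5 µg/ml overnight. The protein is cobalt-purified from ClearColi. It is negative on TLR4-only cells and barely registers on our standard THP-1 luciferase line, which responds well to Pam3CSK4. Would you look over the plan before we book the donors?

Add a polymyxin B resin step, because neither test clears this protein. TLR4-only cells miss the likely contaminants, bacterial lipoproteins. Standard THP-1 cells can detect Pam3CSK4 readily yet respond weakly to such preparations, probably for lack of enough CD14. Your donors' monocytes have abundant CD14, so their cytokines could reflect carryover.

Exchange the protein by dialysis into 150 mM NaCl with phosphate, pH 7.4, and bring it to 1 mg/ml. Keep an untreated portion. For every milligram, rinse 200 µl of resin twice with endotoxin-free PBS, then rotate them together for 8 hours at room temperature. Start small, since these conditions are not widely tested. Separate the beads, sterile-filter, and measure the protein again.

Obtain THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. Expose 50,000 cells in 100 µl for 24 hours to matched dilutions of both portions, alongside buffer, ultrapure LPS and Pam3CSK4. If treated protein exceeds buffer at 5 µg/ml, use fresh resin or mammalian expression. Include an identically processed empty-vector preparation for every donor.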